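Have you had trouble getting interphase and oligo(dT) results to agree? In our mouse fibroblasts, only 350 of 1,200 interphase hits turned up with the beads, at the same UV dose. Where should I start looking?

Partial overlap is expected, and 350 of 1,200 doesn't by itself mean either method failed. Oligo(dT) captures proteins on polyadenylated RNA, whereas the interphase collects proteins on all sorts of RNA, most of it ribosomal. Start with the reverse comparison. If those 350 make up most of your bead hits, the methods agree well.

Then annotate the other 850. If they are largely ribosomal, nucleolar, tRNA-related or snoRNP proteins, the difference is biological and needs no fixing. Secreted and membrane glycoproteins suggest background, since they reach the interphase without RNA. Abundant enzymes, chaperones and cytoskeletal proteins may be background too, even if reproducibly UV-enriched. Irradiated interphases carry more free protein, so a separately extracted no-UV control underestimates it. Blot a few from equal interphase aliquots with and without RNase, alongside nucleolin and tubulin. Attached RNA retards a protein, so digestion should strengthen its normal band. Equal bands mean mostly free protein and leave binding unproven.

If known mRNA binders are missing, plot overlap against interphase intensity. Losing mainly weak proteins points to sensitivity, as bead capture usually needs considerably more cells. Search both datasets together and compare UV enrichment directly, because many apparent absences are just near misses at the significance cutoff.

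If even PABPC1, HuR and the abundant hnRNPs are weak, suspect the capture. The quickest test is RT-qPCR for Actb or Gapdh in equal fractions of input and flow-through, using unirradiated lysate. Poor depletion calls for more beads and two or three successive captures. Check RNA integrity too, since a break separates everything upstream from the poly(A) tail. Shear the lysate with a needle rather than sonicating, and lower the UV dose if only irradiated RNA is fragmented.

For the next comparison, mix SILAC-labeled irradiated and no-UV cells equally before extraction, so free protein from both is carried along alike. Split that pool between the methods, with at least three replicates. For any interphase-only protein you plan to pursue, immunoprecipitation followed by PNK labeling at high and low RNase gives an independent test of binding.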